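A biochemist would expect cells that make fat from labelled acetate to contain measurably labelled fat. Yet trypanosome parasites grown with serum incorporate carbon-13 acetate without detectably enriching their total fatty acids. The new material is probably lost in a large pool, partly taken from the serum.

A behavioural scientist might equally trust an average over every trial. But mice that tend to change sides after errors also have disengaged spells of sticking to one side, and pooling can reverse the apparent habit. Both totals misrepresent one component by mixing it with another.

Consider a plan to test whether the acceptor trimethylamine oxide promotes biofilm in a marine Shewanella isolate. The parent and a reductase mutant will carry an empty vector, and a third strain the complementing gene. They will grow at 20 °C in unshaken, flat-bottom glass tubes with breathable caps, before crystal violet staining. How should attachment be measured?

Each tube contains distinct populations, and summing them lets a steady one dilute a changing one. The air–liquid ring resembles the large lipid pool, or the disengaged trials. It could hide a response below and make the mutant seem normal. Unlike a mouse's attention, though, location is visible, so no statistical model is needed.

In a related strain, anaerobic respiration can drive attachment mainly to the bottom, and an empty vector can expand the ring enough to cancel any visible sign of a doubling in the total. Test for this by including plasmid-free parent and mutant, all strains with and without acceptor. Photograph and score both regions before adding solvent. If rings dominate or vary, quantify the bottom images as the primary measure.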